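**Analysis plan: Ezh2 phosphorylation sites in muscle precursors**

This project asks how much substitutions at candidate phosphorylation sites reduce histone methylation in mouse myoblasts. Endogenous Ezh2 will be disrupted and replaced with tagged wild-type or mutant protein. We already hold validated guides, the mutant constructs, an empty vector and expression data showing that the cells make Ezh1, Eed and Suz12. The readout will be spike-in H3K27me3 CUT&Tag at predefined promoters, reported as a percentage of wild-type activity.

**Baseline.** Every replicate will include a catalytically dead Ezh2 rescue, which will define 0%. Ezh1 protein may increase after knockout and drop back once Ezh2 returns, regardless of its activity. An empty-vector baseline would then subtract compensation absent from rescued cells, understating weak mutants and giving inactive ones negative scores that could be mistaken for special dominant-negative effects.

**Primary outcome.** Using summed, normalized promoter signal, we will calculate 100 × (mutant − dead)/(wild type − dead) within each independent replicate.

**Eligibility.** All constructs, including the dead control, must show matched, near-endogenous expression and co-immunoprecipitate with PRC2 partners. Ezh1 will be blotted in every arm and should be comparable among rescues. Wild-type rescue should resemble control-guide cells. Mutants that fail expression or assembly checks will be flagged and compared with empty vector, without a catalytic interpretation.

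**Uncertainty.** Evidence for the baseline shift is slight, and Ezh1's causal role is unproven. We will therefore report empty vector on the same scale. If it matches the dead rescue, either baseline will be considered valid.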